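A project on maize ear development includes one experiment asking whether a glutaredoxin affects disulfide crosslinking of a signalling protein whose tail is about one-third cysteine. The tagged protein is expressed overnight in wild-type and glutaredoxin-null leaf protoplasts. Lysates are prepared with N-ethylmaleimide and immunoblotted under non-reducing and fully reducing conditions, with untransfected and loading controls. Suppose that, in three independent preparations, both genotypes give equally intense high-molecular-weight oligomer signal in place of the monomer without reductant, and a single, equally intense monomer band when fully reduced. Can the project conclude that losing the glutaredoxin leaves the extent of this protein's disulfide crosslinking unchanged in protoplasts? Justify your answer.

The conclusion requires that a difference in crosslinking between the genotypes would have produced a difference on the blot. Several ordinary explanations for a misleading match can be set aside. N-ethylmaleimide blocks free thiols and limits oxidation or disulfide exchange after lysis. The untransfected control establishes that the signal belongs to the tagged protein, and the equal reduced bands, together with the loading controls, show that the null does not accumulate a different amount of it. Collapse to a single monomer confirms that the oligomers depend on disulfides, and three preparations make a chance result unlikely.

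The remaining issue is what the oligomer signal counts. A molecule leaves the monomer position as soon as it forms one intermolecular disulfide. A tail that is one-third cysteine can form many more, but additional bonds within an existing complex add no tag and need not appreciably change its migration, particularly in the poorly resolved upper part of a gel. A population with two crosslinked cysteines per chain and another with eight could therefore give the same high-molecular-weight signal, and both would yield the same monomer on reduction.

Here the wild type already has no detectable monomer, so the fraction in oligomers is at its ceiling. Loss of a glutaredoxin, ordinarily a reducing enzyme, would most plausibly increase crosslinking, which is the direction in which this readout has no room to move. Even a decrease would be missed if enough bonds remained to hold the complexes together. Further replicates would share this limitation, whereas a graded reductant series on the alkylated lysates could reveal whether one genotype's oligomers are harder to dissociate.

The project therefore cannot conclude that the extent of crosslinking is unchanged, because a substantial difference could be hidden within the oligomers. The result supports only the statement that essentially all detectable protein enters disulfide-linked complexes in protoplasts of both genotypes.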